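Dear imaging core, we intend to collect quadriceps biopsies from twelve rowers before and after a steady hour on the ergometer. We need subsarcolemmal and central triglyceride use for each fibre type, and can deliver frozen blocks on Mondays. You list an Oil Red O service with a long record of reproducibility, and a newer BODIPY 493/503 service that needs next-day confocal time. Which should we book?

Thank you for the details. You want to know where something disappears, and a record of reproducibility can't vouch for that. A method that sees one compartment better than another will give the same lopsided picture every time.

With Oil Red O, the picture leans towards the sarcolemma. The dye may be marking membrane lipids there, and losing real droplets in its background. Your rowers could appear to spare their central stores even if they draw on them just as heavily.

Please book BODIPY. It can reveal comparable central and peripheral depletion where Oil Red O registers only the peripheral fall, so an Oil Red O result would need confirming anyway. We will put each rower's paired sections on a single slide, label laminin and fibre type, and give them 20 minutes in the dye in darkness. Reserve the microscope for the day after staining, since droplet counts can drop by day three. We'll return stained area, droplet density and droplet size by region, and your key test should be the interaction of region with time.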